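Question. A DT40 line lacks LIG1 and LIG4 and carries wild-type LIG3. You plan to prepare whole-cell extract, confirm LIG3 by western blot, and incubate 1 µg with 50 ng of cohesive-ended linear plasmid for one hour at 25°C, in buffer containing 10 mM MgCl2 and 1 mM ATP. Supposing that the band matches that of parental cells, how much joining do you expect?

Model answer. Predicting performance from a protein's presence is risky when a treatment can remove the function and leave the signal. Induced LIG3 deletion can do this in DT40, with ligation collapsing by days 2 to 3 despite a persistent band. That finding varies among labs, and is checked by following activity after induction.

This line, however, is undergoing no LIG3 depletion. Its gene is intact and continually supplies normal enzyme, so the band is no leftover from a deleted gene. The two missing ligases matter for repair in living cells, but LIG3 dominates plasmid joining under these conditions, and extracts lacking both join normally. Proceed as planned, and expect circles, dimers and multimers, with a joined fraction close to the parental value.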